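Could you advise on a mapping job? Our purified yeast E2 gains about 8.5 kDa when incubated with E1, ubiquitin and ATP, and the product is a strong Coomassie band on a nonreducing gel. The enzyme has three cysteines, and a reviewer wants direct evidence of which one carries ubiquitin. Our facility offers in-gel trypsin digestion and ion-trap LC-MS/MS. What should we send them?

Send the band. It is tempting to assume that digestion destroys every thioester, but identification needs only some peptide to survive. Abundant cysteine and serine conjugates can both remain identifiable after boiling, electrophoresis and overnight trypsin.

Tell the facility to omit DTT and all other thiols, which cleave thioesters. They should also skip iodoacetamide, whose double adduct mimics the diglycine left by ubiquitin.

To check survival, charge your E2 and its active-site serine mutant with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5. Process both alongside reactions lacking ATP. Search for 114.0429 Da on cysteine, serine, threonine and lysine, including triply and quadruply charged precursors. Require an accurate mass, fragments that locate the site, and no signal without ATP.

Evidence for survival is limited and losses may be large, so intensity will not give occupancy. Should material become scarce, denature it in SDS at room temperature. If a site is missing, consider a short digest at pH 5, since heat and prolonged alkaline incubation can remove ubiquitin.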